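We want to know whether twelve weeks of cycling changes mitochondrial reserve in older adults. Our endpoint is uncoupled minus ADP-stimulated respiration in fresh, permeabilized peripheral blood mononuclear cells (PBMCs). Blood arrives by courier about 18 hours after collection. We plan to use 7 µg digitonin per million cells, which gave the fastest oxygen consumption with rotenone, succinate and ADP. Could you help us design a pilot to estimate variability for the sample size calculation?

Settle the detergent dose before estimating variance, because it can create or erase your endpoint. PBMCs respond to that titration in two phases, and the maximum lies at a dose that drags uncoupled capacity (E) below ADP-stimulated capacity (P). Underdosing restricts ADP entry and invents a reserve.

1. Hold healthy donor blood for 18 hours too, since storage increases digitonin sensitivity.
2. Load separate chambers with at least 5 million cells/mL, pyruvate, malate and 2, 3, 4, 5 or 6 µg digitonin per million cells.
3. After 15 minutes, add ADP, glutamate and succinate for P. Titrate FCCP carefully for E, without oligomycin. Subtract the rate left after rotenone and antimycin A from each.
4. Adopt the dose bringing E/P closest to 1 with both rates high. Heavy overdosing lowers both.

Then estimate variability in your older volunteers at that fixed dose, expecting little reserve in healthy cells. Flag E/P or P/E under 0.8, retest at adjacent doses, and report exclusions. This guidance has limited evidence behind it, so confirm your choice in several donors.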